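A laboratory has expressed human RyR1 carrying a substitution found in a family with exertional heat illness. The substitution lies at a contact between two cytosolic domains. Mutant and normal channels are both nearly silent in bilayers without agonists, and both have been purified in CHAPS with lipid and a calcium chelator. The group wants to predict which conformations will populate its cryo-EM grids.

Base the prediction on bilayer recordings with mild stimulation, such as 2 mM ATP at 40 nM free calcium, and read the grids against identically prepared wild type.

To see why, consider a simple two-state channel whose opening costs free energy G, in units of kT. Its open fraction is 1/(1 + exp(G)). A mutation that weakens closed-state contacts lowers the cost to G − m. While this remains large, both proteins look silent, and resting traces conceal m.

The preparation can subtract a further amount d. Wild type stays mostly closed if G − d is positive, yet the mutant becomes mostly open once G − m − d is negative. A closed control therefore cannot establish that d is zero.

Mild stimulation supplies its own push and exposes m. If the stimulated mutant opens much more, allow for an open majority. Match detergent, buffer, support and processing so that differences reflect the mutation. Because the two pushes differ, expect agreement in rank only. Detergent is the probable but unproven source of d, so test the prediction with paired pilot datasets.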